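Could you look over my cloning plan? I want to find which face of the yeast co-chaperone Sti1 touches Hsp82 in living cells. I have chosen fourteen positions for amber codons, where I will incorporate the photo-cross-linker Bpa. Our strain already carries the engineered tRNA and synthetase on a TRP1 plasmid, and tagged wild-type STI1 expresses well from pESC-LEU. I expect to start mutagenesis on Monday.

Fix the vector before making those mutants. pESC-LEU carries a leucine tRNA gene, starting 463 nucleotides upstream of the LEU2 start codon, that is reported to greatly reduce Bpa incorporation. Wild-type expression cannot reveal this, and you could miss real Hsp82 contacts.

Check that HpaI and SfoI cut only within that gene, then digest, purify the blunt backbone and religate. If either cuts your insert, delete the gene by inverse PCR, sparing the LEU2 promoter. Confirm the junction sequence and growth without leucine. The evidence is qualitative, so compare one amber construct on both backbones.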